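Anyone testing biscuits for egg might assume that the assay detects the same fraction at every concentration. For reasons unknown, it can detect much less at trace levels, so correcting with a heavily dosed reference understates the allergen.

Someone printing hydrogels might predict stiffness from cast samples. Prints made in a particle bath can be far softer, probably because embedded particles melt out. The mechanisms need not match for the mistake to be the same: both workers extend a calibration beyond its source.

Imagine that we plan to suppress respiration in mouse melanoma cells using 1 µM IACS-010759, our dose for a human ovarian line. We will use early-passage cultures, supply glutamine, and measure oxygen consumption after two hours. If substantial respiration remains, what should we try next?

We too have exported a calibration, and it predicts that the newcomer will behave like the original. The ovarian line is our reference biscuit or cast gel. We would probably be overestimating inhibition, and might go hunting for a bypass pathway that isn't there.

Try more drug, because complex I doses vary between models. Mouse melanoma can need about five times the human dose of this inhibitor, and twenty times for BAY 87-2243. Titrate through and beyond 5 µM, keeping the lowest dose that reduces the maximal, FCCP-uncoupled rate to the rotenone/antimycin A background. Basal respiration can vanish too early to guide you. Then let complex I knockouts decide specificity: their growth should be unaffected.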